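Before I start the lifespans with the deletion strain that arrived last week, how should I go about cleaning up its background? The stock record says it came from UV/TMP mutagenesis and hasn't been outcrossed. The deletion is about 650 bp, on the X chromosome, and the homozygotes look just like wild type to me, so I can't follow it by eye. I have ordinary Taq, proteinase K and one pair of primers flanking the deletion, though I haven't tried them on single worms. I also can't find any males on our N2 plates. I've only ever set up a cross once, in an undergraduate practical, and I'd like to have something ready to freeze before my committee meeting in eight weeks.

I'd outcross to N2 four times, following the deletion by PCR, which should take about six weeks at 20°C including preparation for freezing. Start making males today: put several plates of N2 L4s at 30°C for five to six hours, return them to 20°C, and look for a few males among their progeny. Mate these to N2 to get plenty, or borrow males from a neighboring lab. Freeze the original strain too.

Meanwhile, test your primers on N2, the mutant and a mixture. Freeze single worms in 5 µL of PCR buffer containing 0.1 mg/mL proteinase K, incubate at 60°C for an hour and 95°C for 15 minutes, then use 1 to 2 µL for 35 cycles. The mixture should give two bands 650 bp apart. If the shorter one swamps the longer, order a primer inside the deletion so heterozygotes don't pass as homozygotes.

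For crosses, put about ten young males with three L4 hermaphrodites on a small spot of OP50. Roughly half male progeny means mating went well. First cross N2 males to the mutant. Every son carries the deletion, because his X comes from his mother. Cross these sons to N2 hermaphrodites, moving the mothers to fresh plates after a day to enrich for cross progeny.

Third, mate the heterozygous daughters individually to N2 males, genotyping each after she lays. Half of a carrier's sons inherit the deletion, so for the fourth cross, set up ten single males with N2 hermaphrodites and genotype the fathers after two days. Single out L4 daughters from positive plates, let them self, and confirm they are carriers. Then single about 24 offspring and genotype after laying, expecting a quarter to be homozygous.

Confirm in the next generation, then freeze two independent mutant lines and a wild-type sibling line as your lifespan control. Add two more crosses if time allows. Closely linked mutations can persist, so eventually check any phenotype by rescue or a second allele.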